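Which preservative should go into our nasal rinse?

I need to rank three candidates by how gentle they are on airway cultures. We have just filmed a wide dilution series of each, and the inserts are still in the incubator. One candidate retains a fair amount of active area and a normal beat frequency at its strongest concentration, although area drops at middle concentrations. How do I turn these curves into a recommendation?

Best answer: Both readouts come from the same pixel fluctuations, and both can rebound in mostly dead tissue, so your apparent winner could be the harshest. Before ranking, measure resazurin viability, LDH release and resistance on those inserts. Remove an insert from both fits when low viability is corroborated by high LDH or barrier collapse, however good its video looks. Start with 50% of matched vehicle viability, checking this unvalidated cutoff against histology. Count those concentrations as cytotoxic, then favor the candidate that preserves both survival and beating at its intended use level.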